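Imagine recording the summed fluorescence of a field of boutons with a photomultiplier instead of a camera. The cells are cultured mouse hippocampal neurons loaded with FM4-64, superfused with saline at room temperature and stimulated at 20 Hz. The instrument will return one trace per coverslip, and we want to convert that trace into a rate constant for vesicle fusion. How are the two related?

Let V be dye in unfused vesicles and M be released dye still on membrane. The detector sees F = V + M. In a simple model with fusion rate k and clearance rate c,

dV/dt = −kV and dM/dt = kV − cM, so dF/dt = −cM.

F decays at rate k from the outset only if c greatly exceeds k. Saline flow does not guarantee this: in such cultures, the scavenger Captisol speeds FM4-64 destaining, presumably by raising c. The effect is unquantified and laboratories differ over it, so probe c yourself in two ways.

Change the dye, comparing FM4-64 (15 μM loading) with the faster-departing FM2-10 (100 μM, separate filters). Also run each with and without 1 mM Captisol throughout washing and destaining. Interleave these and calculate −(dF/dt)/F.

If FM2-10 still wins with scavenger, increase clearance further. If both accelerate, k may have changed, so test release with pHluorin. If all rates are equal, flow suffices. If FM4-64 alone rises to meet FM2-10, estimate k with Captisol always present.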